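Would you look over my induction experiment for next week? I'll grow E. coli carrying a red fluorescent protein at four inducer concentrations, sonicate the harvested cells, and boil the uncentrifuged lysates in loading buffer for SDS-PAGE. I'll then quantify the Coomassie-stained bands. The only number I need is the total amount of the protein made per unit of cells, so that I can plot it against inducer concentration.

Your plan suits that question. Sonication becomes a concern when someone spins a lysate and calls the supernatant soluble. A brightly fluorescent protein can be mostly insoluble, and bench experience is that sonicating can disguise this. Since outcomes differ between labs, anyone measuring solubility should compare split cultures with and without sonication, screen provisionally with B-PER detergent, and verify finalists by size exclusion.

You are loading uncentrifuged lysate on a denaturing gel. Dissolved and aggregated protein end up in the same band, so their distribution makes no difference to your total. What matters most is putting a representative sample of the same amount of cells in every lane.

1. Grow replicate cultures at each inducer concentration, keeping temperature and induction time constant. Include an empty-vector culture.
2. Measure optical density at harvest, and collect volumes that give the same product of density and volume.
3. Resuspend every pellet in the same amount of buffer, and sonicate on ice with identical settings.
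4. Mix each lysate immediately before sampling, so that settled material is included.
5. Add reducing SDS loading buffer, boil for five minutes, and load equal volumes. Put a dilution series of your strongest sample on the same gel to establish the linear range.
6. Stain, destain evenly, and image without saturating the bands. Some red fluorescent proteins split near the chromophore on boiling, so include any such fragments in your count.
7. Subtract the signal at the corresponding positions in the empty-vector lane. If you need several gels, run a common reference sample on each and normalize to it.

Plot the mean corrected intensity against inducer concentration, showing the spread between replicates. A purified standard of known concentration will let you convert intensity to mass if you want absolute amounts.

Go ahead with the sonicator, and report the curve as total expression.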